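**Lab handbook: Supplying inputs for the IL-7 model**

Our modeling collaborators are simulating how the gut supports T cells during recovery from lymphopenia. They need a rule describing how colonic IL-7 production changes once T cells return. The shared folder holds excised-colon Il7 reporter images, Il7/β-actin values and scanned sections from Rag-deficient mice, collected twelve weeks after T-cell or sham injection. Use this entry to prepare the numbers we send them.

1. **Request two terms, producer number and expression per producer.** Reconstitution can dim the colon while raising Il7/β-actin, and a single production term cannot represent both.
2. **Take producer number from histology.** Multiply epithelial cells per crypt by estimated crypt number. T cells reverse IL-7-driven hyperplasia, and this loss dominates the images.
3. **Take approximate expression from qPCR.** Lost epithelium removes target and reference RNA together, so shrinkage mostly cancels. Flag inflamed samples, where leukocyte RNA undermines this approximation.
4. **Cross-check the terms.** Fold change in light divided by fold change in producers should point the same way as qPCR. Resolve disagreements before sending anything.
5. **Include provisional negative feedback.** By consuming IL-7, T cells appear to lift receptor-dependent repression of Il7. A per-cell rate fitted to light alone could give this effect the wrong sign.
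6. **State the uncertainty.** Findings elsewhere are inconsistent, so verify both directions and estimate their sizes in our mice. Tell the modelers that neither assay measures the protein available to T cells.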